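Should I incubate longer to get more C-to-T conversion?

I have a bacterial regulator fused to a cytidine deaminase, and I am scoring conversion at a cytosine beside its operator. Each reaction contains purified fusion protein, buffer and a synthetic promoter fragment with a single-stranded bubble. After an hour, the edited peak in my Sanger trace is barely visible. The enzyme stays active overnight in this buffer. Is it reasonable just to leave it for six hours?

Yes, leave it longer. Extra time can backfire when such fusions are expressed in growing bacteria, where editing may crest after about a day and then drop, probably because less edited cells take over. Your tube holds purified protein and DNA, so nothing reproduces and converted molecules cannot be outcompeted. Ordinary accumulation kinetics apply. Estimate k = −ln(1 − f)/t from a reliably measured fraction f at time t, and predict later conversion as 1 − exp(−kt). Expect a rise toward a plateau, which will be lower if some substrate is inaccessible.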